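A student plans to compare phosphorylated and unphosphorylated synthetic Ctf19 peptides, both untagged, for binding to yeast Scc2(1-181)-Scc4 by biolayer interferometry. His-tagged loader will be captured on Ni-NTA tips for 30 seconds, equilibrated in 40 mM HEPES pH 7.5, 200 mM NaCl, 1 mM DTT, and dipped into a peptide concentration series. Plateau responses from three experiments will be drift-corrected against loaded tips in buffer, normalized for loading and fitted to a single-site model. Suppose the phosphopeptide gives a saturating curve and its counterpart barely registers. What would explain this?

The best explanation is that Scc2(1-181)-Scc4 binds the Ctf19 peptide in a phosphorylation-dependent manner. The phosphate most likely contacts a basic patch on the loader, supplying binding energy that the unmodified peptide lacks.

Interferometry reports material accumulating on the tip. The two peptides differ by only about 80 Da per phosphate, so their size cannot account for the difference in signal. A response that levels off with concentration fits the filling of a limited number of sites, and the fit gives an apparent Kd at half-maximal response.

Could the peptide be sticking to the nickel surface itself? A buffer-only reference would not subtract that, but the chemistry makes it unlikely. Neither peptide has a His tag, and any binding through histidines or hydrophobic residues would be shared by the unphosphorylated version, which barely registers. The sticking would therefore have to depend on the phosphate. Phosphopeptide capture by immobilized metals normally uses hard ions such as Fe(III) or Ga(III) under acidic conditions. Ni(II)-NTA binds phosphate weakly, and 200 mM NaCl further suppresses simple electrostatic adsorption.

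The student should report the phosphopeptide's Kd with its variation across the three experiments. The unphosphorylated peptide should be described as binding too weakly to quantify over the range tested, since a nearly flat curve cannot support a fit. Together, the curves indicate that phosphorylation strongly promotes direct binding of this Ctf19 segment to the loader.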